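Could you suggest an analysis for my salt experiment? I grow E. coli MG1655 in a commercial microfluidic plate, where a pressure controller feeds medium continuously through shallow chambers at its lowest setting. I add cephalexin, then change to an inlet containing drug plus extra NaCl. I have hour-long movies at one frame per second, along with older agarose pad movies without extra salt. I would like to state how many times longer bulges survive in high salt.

You need one more chamber before calculating that ratio. Give it the same cephalexin, flow rate and inlet change, with no extra NaCl, and make it your denominator. Even your lowest setting may separate bulges from their cells. Separated bulges cease enlarging and can stay intact, so dividing by the pad lifetime could exaggerate protection by salt.

Score both chambers alike. Begin when the radius passes 0.2 μm and end at rupture, censoring bulges that exit the field or survive the recording. Whenever one shifts independently or shows a gap from its cell, enter detachment as a competing outcome and note what happens to each piece.

Present the proportion detached per chamber, then the salt comparison with and without those bulges, with bootstrap intervals. Neither version is a clean correction, as the longest-lived bulges have the most opportunity to come loose.

Support for the flow effect is still thin, and your shallow chambers may keep bulges attached. Check by plotting radius over time for the longest survivors and looking for plateaus after separation.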